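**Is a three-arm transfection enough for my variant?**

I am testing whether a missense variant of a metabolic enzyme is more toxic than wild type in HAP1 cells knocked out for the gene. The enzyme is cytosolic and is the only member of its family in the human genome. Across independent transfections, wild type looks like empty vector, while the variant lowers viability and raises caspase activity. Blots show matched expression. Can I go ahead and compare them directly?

Yes. Extra knockdown arms matter when the host expresses a paralog doing the same job, which can make added wild type toxic and conceal a variant's effect. Your enzyme has no other family member, so there is nothing to deplete, and your wild type already sits at baseline.

Divide each readout by empty vector and compare variant with wild type, using independent transfections as replicates. A consistent difference supports a toxic gain of function, because an inactive enzyme should resemble vector. Confirm it at endogenous expression before extending the claim to patients.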